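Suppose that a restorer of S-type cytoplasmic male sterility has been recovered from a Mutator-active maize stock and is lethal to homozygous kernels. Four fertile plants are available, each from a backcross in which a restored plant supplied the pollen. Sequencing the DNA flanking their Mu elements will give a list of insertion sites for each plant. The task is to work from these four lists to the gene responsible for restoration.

Retain insertions found in three of the four plants as well as those found in all four. Because only restored pollen functions, complete sharing seems a safe requirement, yet the causal insertion sometimes goes undetected in one fertile relative. A detection miss, a sample mix-up or a new restorer at another locus could be responsible, and their frequencies are not established.

Test any perfect match first, and turn to the near misses if it fails. Genotype the relatives by PCR, repeating negatives with controls. Cross each confirmed fertile noncarrier to a CMS-S carrier. Normal kernels point to a different restorer, so that plant does not count against the candidate. About half defective kernels indicates the same locus, suggesting a linked gene or another lesion in the candidate.

To separate linked insertions, pollinate a carrier with a normal-cytoplasm nonrestorer and find the recombinant class with roughly half starch-filled pollen, scoring several plants per class. Accept the gene when independent alleles restore fertility and fail to complement the seed defect.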